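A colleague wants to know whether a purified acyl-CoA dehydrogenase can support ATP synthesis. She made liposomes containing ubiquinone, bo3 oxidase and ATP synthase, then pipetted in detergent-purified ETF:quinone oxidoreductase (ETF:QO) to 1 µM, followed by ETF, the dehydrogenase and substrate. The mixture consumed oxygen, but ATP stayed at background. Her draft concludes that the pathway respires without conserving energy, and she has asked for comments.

That conclusion blames the pathway for what may be an assembly artifact. ETF:QO added to finished vesicles transfers electrons, but from about 0.5 µM it can impair ATP synthesis, probably through proton leak. She should add it to cholate-treated liposomes along with ATP synthase and bo3 oxidase, and only then remove the detergent. To check coupling, she can drive vesicles made with and without ETF:QO using NADH and the dehydrogenase NDH-2, which does work when added afterwards at 1 µM. She should then retest acyl-CoA, counting only gramicidin-sensitive ATP.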